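To attach foreign sugar chains to carrier proteins, biochemists often use E. coli K-12, which makes no O-antigen surface sugar and so appears to offer a clear field. Remnants of its own pathway can nevertheless leave most of the carrier bare, possibly by competing for precursors.

Yeast deletion strains, used to rank enzymes by the growth they restore, can also underperform. A defect in the host, perhaps a rearrangement acquired during construction, holds even excellent enzymes to a low rate. In each case, output is limited by something the stock brought with it.

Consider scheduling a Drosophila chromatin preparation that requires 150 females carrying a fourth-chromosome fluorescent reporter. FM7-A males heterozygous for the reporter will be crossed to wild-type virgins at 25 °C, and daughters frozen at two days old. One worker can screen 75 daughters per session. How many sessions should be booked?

The easy answer, four, treats an engineered background as having no say in yield. The balancer corresponds to the microbial hosts, and fluorescent daughters to their product. If it depresses that class, the collection will fall short and the reporter will look toxic.

The particular fault must be learned from fly genetics. FM7-A is an X;4 translocation, and its males require an unmarked fourth carrying the X tip and rDNA. Daughters that inherit the reporter normally lack this piece. Their share is p = tv/(tv + 1 − t), where t is the reporter's share of balancer-bearing sperm and v is their relative survival.

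Taking both as 0.5 gives one third, or 450 daughters and six sessions. This is provisional, because v is rough and t could be much lower. Run a pilot, count each sex separately, and book enough sessions to screen 150 divided by the lower confidence limit of p.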